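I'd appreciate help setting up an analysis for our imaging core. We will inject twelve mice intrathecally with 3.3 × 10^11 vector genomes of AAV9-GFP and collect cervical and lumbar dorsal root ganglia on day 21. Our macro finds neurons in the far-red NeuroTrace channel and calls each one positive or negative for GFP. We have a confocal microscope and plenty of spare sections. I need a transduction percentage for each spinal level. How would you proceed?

Keep the macro, but examine what it leaves out. In mice treated this way, some intensely GFP-positive neurons have no NeuroTrace signal. Your macro drops them from both counts, which lowers the percentage. The effect may be small, especially if you already exceed 90%.

1. Image your highest-expressing ganglia without saturating GFP, so that nuclei stay visible.
2. Record the macro's positive count, P, and total, T. Overlay its masks and count the nucleated, GFP-positive, NeuroTrace-negative neurons outside them, M.
3. Compare 100P/T with 100(P + M)/(T + M). If your conclusion is the same, use the macro's result.
4. Otherwise, try the search throughout the dataset and give both figures. The adjustment has not been validated and may run high, because it retrieves only positive cells.
5. Stain spare sections with hematoxylin and eosin, and score them blind for mononuclear infiltrates and satellite glial nodules. Such nodules replace some neurons at this dose, and recounting cannot restore them.

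Wherever you find lesions, state that level's result as transduction among surviving neurons.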